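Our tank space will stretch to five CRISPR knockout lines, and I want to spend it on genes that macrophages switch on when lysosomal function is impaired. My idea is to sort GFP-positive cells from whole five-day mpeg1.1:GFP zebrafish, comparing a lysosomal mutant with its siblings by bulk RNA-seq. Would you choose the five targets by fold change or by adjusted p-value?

Neither statistic can tell you which cell a transcript came from. Your sort gathers other immune cells and cells expressing skin and collagen genes as well as macrophages. Should mutants contribute more neutrophils, for instance, neutrophil genes could top both rankings without being induced at all.

Protect those tanks by testing the sort first. Mount cells from each genotype and use HCR in situ probes for *mfap4*, with a contrasting pool for *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2*. Intact larvae and a probe-free slide serve as controls. Agree beforehand what fraction must carry just *mfap4*, perhaps 95%.

If either genotype falls short, I would try a red *mfap4* reporter cross and gate on live, double-positive singlets. I can't promise cleaner cells or retention of every subset, so count again and see whether macrophages remain among the GFP-only cells.

When both genotypes qualify, sequence with unchanged gates and choose large, statistically supported changes. If they don't, select your five from a single-cell comparison of cells identified as macrophages.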